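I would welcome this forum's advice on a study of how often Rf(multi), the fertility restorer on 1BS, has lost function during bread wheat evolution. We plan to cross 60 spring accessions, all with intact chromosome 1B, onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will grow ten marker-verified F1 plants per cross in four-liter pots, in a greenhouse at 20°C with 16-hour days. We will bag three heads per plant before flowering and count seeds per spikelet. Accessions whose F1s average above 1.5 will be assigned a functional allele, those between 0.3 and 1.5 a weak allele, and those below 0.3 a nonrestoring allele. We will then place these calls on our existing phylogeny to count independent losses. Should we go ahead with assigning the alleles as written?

The testcross has a sound basis. The tester lacks 1BS, so each F1 carries a single copy of that arm from the accession, in sterilizing cytoplasm. Intact 1B excludes translocations as a trivial cause of nonrestoration, markers exclude false hybrids, and bagging excludes stray pollen. Ten plants in a mild, uniform greenhouse should give reasonably repeatable means.

However, each F1 also receives a copy of every other chromosome from its accession. Assigning alleles from seed set assumes that differences among crosses arise at Rf(multi). The tester's sterility shows only that its own background cannot restore fertility. Wheat has other restorers and modifiers, and their effects in these 60 backgrounds are unmeasured.

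Errors could run both ways. A restorer elsewhere could conceal a lost allele, while a functional allele in single dose could score as weak or nonrestoring in an unfavorable background. Replication would reproduce either error faithfully. Because related accessions share backgrounds, the errors could even form convincing clades, and a few miscalls could change the number of inferred losses.

The crosses themselves provide an inexpensive way to separate these effects. An F1 pollinated by the tester's maintainer yields progeny in kotschyi cytoplasm that either carry the accession's 1BS or are homozygous for 1RS.1BL. These arms essentially do not recombine, so markers distinguish the classes readily. Fertility without 1BS reveals restoration from elsewhere, while fertile 1BS carriers from a poorly fertile F1 suggest background suppression.

The crosses should go ahead, but the three classes should initially be recorded as restoration phenotypes. Before counting losses, backcross spare F1 heads and score a few dozen genotyped progeny for one representative of each apparent loss or weakening and its nearest restoring relative. Count a loss only where the relative's fertility follows 1BS and the candidate's 1BS fails to restore, recognizing that this resolves the arm rather than the gene.

Most strong restoration will probably track 1BS. Confidence is much lower that the weak class represents weak alleles, or that the thresholds alone would give the correct number of losses.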